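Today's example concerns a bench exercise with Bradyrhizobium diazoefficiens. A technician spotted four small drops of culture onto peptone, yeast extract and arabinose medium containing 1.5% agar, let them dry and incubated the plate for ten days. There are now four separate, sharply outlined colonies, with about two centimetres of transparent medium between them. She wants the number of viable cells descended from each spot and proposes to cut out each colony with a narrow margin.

Before we accept her boundary, ask whether cells could have travelled past it. In soft agar, around 0.35%, this organism swims through the gel. Clear agar a few millimetres outside a colony can then hold roughly 10⁷ CFU/ml, and cutting along the visible outline would leave those cells behind.

But her plate contains 1.5% agar. The cells cannot swim through that gel, and the spots have grown as compact surface colonies. The visible outline is a sensible boundary, so her plan is right. She has no reason to sample a transect or add a correction for the surrounding medium.

Here is how she proceeds. First, she cuts out one whole colony with its narrow margin, using a sterile blade, and puts it into a tube. She adds sterile diluent to a total volume of 10 ml.

Second, she disperses the growth by vortexing for 30 seconds, shaking for 10 minutes and vortexing again. She checks that no visible clumps remain, since a clump can produce a single colony and lower the count.

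Third, she makes tenfold dilutions by transferring 100 µl into 900 µl, mixing and changing tips each time. She plates triplicate 20 µl drops from the 10⁻² to 10⁻⁷ dilutions, lets them soak in and incubates them for about five days.

Fourth, she chooses a dilution with well-separated colonies and averages its three counts. She divides that mean by the product of 0.02 ml and the dilution, which gives CFU/ml of suspension. Multiplying by 10 ml gives CFU in the original colony. If the mean were 20 at 10⁻⁵, for example, the answer would be 10⁹ CFU.

Finally, she repeats this for the other three spots and reports the mean and spread. On this plate, harvesting what she can see collects essentially the whole population.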